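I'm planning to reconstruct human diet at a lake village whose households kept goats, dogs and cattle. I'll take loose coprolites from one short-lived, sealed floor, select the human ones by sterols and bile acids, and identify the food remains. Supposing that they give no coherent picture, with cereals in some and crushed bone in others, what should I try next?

Many would blame a mixture of periods, but your sealed floor makes that unlikely. I would revisit the single criterion that admits the specimens, since a trait thought distinctive can turn up in things that merely resemble the target. In cell reprogramming, a standard marker of myelin-forming cells also appears on incompletely converted cells, inflating apparent success.

Your set could similarly include dog droppings, making scavenged bones look like human meals. Evidence is sparse, but convincingly human lipids can accompany abundant dog DNA, perhaps because dogs ate people's food or faeces.

So check host DNA next, and do it even if the diet looks tidy. Extract about 0.25 g from inside each piece, including the cereal-rich ones, and obtain 2–4 million shotgun reads. Compare dog and human reads showing ancient damage against blanks and floor sediment. Then rebuild the diet from specimens where DNA and lipids agree, listing dog-dominated ones as possibly canine.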